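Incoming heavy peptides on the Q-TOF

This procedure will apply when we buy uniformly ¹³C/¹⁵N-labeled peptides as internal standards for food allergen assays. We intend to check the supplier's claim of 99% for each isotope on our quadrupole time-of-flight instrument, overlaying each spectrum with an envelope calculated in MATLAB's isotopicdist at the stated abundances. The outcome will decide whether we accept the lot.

The usual practice is to trust the overlay and charge any mass offset to the Q-TOF. However, isotopicdist with abundances edited to nearly 100% can itself be more than 5 ppm wrong for peptides.

1. Obtain an independent reference by adding 1.0033548 Da per carbon and 0.9970349 Da per nitrogen to the unlabeled monoisotopic mass.
2. Compare it with the lightest simulated peak at 100%, then compare centroids with js-emass at 99%. Neither test involves the instrument, so any disagreement is computational.
3. If either gap reaches about 1 ppm, change to js-emass and repeat the reference test, because no calculator should be assumed safe.
4. Confirm 1 ppm calibration and try the following fit on a standard of known enrichment. It is established on FT-ICR, while time-of-flight performance remains unsettled.
5. Vary both enrichments in 0.1 percentage point increments, minimizing root-mean-square intensity error for peaks matched within 1 ppm. Wider windows let incorrect pairs score as well as the true one.
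6. Judge the lot by this fit if step 4 passes. Otherwise, send it for FT-ICR measurement.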